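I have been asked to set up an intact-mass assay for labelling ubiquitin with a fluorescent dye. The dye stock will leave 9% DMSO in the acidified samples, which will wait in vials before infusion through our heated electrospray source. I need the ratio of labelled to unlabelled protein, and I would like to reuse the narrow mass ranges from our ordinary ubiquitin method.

Each form of ubiquitin will give a ladder of peaks because its molecules pick up different numbers of protons. The solvent affects which rungs are tallest, and our ranges were chosen without DMSO.

Acid-unfolded myoglobin and cytochrome c lose charge above about 3% DMSO on a heated-source Q-TOF, by one to three charges near 15%. If ubiquitin follows them, my ranges could miss its best peaks. But results differ between labs, and I have another protein, premixed from a stock, so I need to check.

I will infuse ubiquitin without DMSO, then with 9%, then without again after flushing, keeping protein, acid and source settings fixed. For each whole envelope I will calculate Σ(zI)/ΣI, with I the intensity at charge z. A shift either way that exceeds the gap between the DMSO-free runs means moving my ranges to the strongest adjacent states in DMSO. I will look at the labelled form at 9% too, using its own mass in m/z = M/z + 1.007.

Until those spectra are in hand, I will acquire wide, with extra room toward higher m/z.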